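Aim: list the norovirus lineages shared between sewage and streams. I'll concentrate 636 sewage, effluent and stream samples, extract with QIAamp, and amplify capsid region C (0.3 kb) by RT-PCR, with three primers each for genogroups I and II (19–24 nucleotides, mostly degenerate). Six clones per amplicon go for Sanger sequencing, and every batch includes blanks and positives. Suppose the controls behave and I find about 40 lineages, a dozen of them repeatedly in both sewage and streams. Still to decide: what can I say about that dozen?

The first thing I'd weigh is primer bias. Even degenerate primers can mismatch a lineage near the 3′ end and make it look rare. Sequencing six clones adds to the undercount, since a variant making up 10% of an amplicon is missed about half the time. Both effects could considerably distort abundance or hide shared lineages, but neither can put a lineage into a sample that lacked it. Your dozen rests on positive detections, so it survives.

False sharing would need something like carryover from strong sewage samples into weak stream extracts. To explain a dozen lineages repeatedly, that would have to happen often while sparing the blanks in every batch, which is unlikely.

Resolution sets the limit on your wording. About 0.3 kb of region C is enough to assign capsid genotypes, and an occasional polymerase error in a clone won't change those assignments. However, viruses that match there can differ elsewhere, particularly in the polymerase gene, so the lineages should be defined by the region you sequenced.

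You can say that at least twelve of the roughly 40 capsid lineages detected occurred repeatedly in both sewage and streams. List them with your lineage definition and the number of positive samples of each type, counting samples rather than clones. The overlap is consistent with human faecal contamination of the streams, though it doesn't establish the route, infectivity or relative abundance. The other lineages may also be shared, so treat the dozen as a minimum.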